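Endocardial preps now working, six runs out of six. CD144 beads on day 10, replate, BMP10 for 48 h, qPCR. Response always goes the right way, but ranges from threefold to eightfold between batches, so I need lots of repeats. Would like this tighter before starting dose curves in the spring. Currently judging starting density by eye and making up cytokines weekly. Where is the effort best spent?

Put the effort into counting cells, since density affects both differentiation and BMP response.

1. Seed fixed numbers at the start and especially after the beads. Test 50,000, 75,000 and 100,000 per cm² at replating once, then fix density and recovery time.
2. Freeze single-use cytokine aliquots with 0.1% BSA and dilute on the day. Buy enough of one BMP10 lot for spring.
3. Check your six runs' delta Ct values. If untreated wells vary most, baseline is the problem, so try four to six hours in low serum before dosing, if you use serum, as it contains BMP9.

If the spread persists, check LEPR (endocardial) and CLDN5 (vascular) in your untreated cDNA, since CD144 beads keep both cell types. If their ratio tracks the response, pilot sorting CD144+ LEPR+ CLDN5− cells.

Threefold to eightfold is only 1.4 cycles, which is ordinary between batches. Run each full curve within one batch, normalised to its own maximum, and consider banking one large prep.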